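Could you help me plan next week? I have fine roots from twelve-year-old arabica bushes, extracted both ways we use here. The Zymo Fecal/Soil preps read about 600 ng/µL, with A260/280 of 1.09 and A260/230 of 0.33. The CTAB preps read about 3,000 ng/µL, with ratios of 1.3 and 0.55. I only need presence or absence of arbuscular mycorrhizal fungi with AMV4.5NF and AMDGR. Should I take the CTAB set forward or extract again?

Start with the kit preps, and postpone re-extraction. After inhibitor removal, coffee-root DNA with those ratios will probably amplify, whereas CTAB preps with slightly better numbers can fail. Absorbance does not measure polymerase inhibition.

Dilute 30-fold, to a nominal 20 ng/µL, and use 2 µL per 25 µL reaction. Your reading is probably inflated, but this short, multicopy target needs little template. Accept preps giving a distinct band near 300 bp beside a blank no-template control. The supporting evidence is limited, so try a few first and let that PCR decide.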